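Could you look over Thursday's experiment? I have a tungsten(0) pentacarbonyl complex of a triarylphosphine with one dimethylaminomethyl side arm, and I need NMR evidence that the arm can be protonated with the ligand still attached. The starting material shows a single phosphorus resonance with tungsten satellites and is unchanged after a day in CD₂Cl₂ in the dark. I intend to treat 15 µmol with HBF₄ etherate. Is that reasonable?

Yes, use the HBF₄. I would hesitate over a weakly coordinating anion if this were a silver chloride adduct, where a labile metal can drop out as insoluble AgCl and leave protonated phosphine behind. That is the case for trying cold HCl. Your tungsten center is slow to exchange ligands and has no comparable salt to lose, so the ordinary procedure applies.

1. Prepare the solution under nitrogen, shield it from light, and collect baseline proton and phosphorus spectra at your intended temperature.
2. Chill the tube and mix in 15 µmol of acid. Avoid an excess, since the alkylamine is readily protonated by one equivalent.
3. Repeat both spectra. Expect an added N–H peak, with the neighboring methyl and methylene protons moving to higher shift. If exchange broadens the N–H, cool further.
4. Inspect the tungsten satellites. Their survival, with a similar spacing, shows directly that phosphorus is still coordinated.
5. Run a proton–nitrogen HSQC if you need firm proof of where the proton sits.

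Should the salt prove poorly soluble, repeat with a more dilute sample.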